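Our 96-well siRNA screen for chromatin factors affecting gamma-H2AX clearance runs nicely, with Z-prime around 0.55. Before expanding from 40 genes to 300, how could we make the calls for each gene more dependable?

The biggest gain will come from requiring several independent siRNAs to agree for each gene. Your Z-prime shows that the controls separate well, but off-target effects can be just as reproducible as real hits.

1. Use three or four siRNAs per gene in separate wells, at about 10 nM, and require at least two with different seeds to score. If that is too costly, screen pools and deconvolute the hits.

2. Run three independent transfections on different days. Randomize gene positions, and fill the outer wells with medium if you see edge effects.

3. Scatter six to eight negative wells across each plate, using at least two non-targeting siRNAs. Include strong and moderate positives, and normalize to the negatives, since a chromatin library may contain too many hits to use the plate median.

4. Measure undamaged, peak and late signal, for example 30 to 60 minutes and 24 hours after irradiation. Scoring the fraction of induced signal remaining separates slow clearance from altered induction or spontaneous damage.

5. Record cell number and DNA content, ideally with EdU, because S-phase accumulation can mimic a repair defect. Aim for at least 500 cells per well and count pan-nuclear staining separately.

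6. Set the hit rule beforehand, such as three robust standard deviations from the negatives plus a minimum effect size. Treat transfections as the replicates, and check whether top siRNAs against different genes share seeds.

7. Confirm knockdown for the hits, then validate by CRISPRi or siRNA-resistant rescue. Check RAD51 levels too, as it is a common off-target casualty. A neutral comet assay helps distinguish persistent breaks from slow gamma-H2AX removal.

8. Call non-hits "no effect at the depletion achieved", since even a strong knockdown by western may leave enough protein to supply the breaks. If you need to rule out a particular gene, retest with a knockout, degron or inhibitor, and check by ChIP at an induced break that its occupancy or local activity stays suppressed throughout repair.

Before ordering, drop genes that your line doesn't express. Carry about ten of the original 40, spanning strong to inactive, through every batch to reveal drift.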